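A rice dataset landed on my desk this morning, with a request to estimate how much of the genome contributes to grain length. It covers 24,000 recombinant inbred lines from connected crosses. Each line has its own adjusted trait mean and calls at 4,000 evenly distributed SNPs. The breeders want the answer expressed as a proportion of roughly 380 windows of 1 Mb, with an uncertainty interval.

My first question is whether I can let the sampler estimate this proportion, P, from the complete marker set. I would hesitate if I had hundreds of thousands of SNPs and only a few thousand lines. In that setting, crowded windows can seemingly soak up noise until almost all are included, and I would obtain P from a thinned pilot before fixing it.

Here, though, there are six lines for every SNP and only about ten markers in each window. The excess of markers that causes the trouble is missing, and thinning would just throw information away.

I will therefore fit the ordinary window mixture to everything, accounting for family and putting a uniform prior on P. With w windows included, the update is Beta(1 + w, 1 + 380 − w). I will use a single SNP-effect variance, because letting each window shrink its own would make P hard to identify at any density. After the normal convergence checks on chains with dispersed starts, I can send the breeders the posterior mean and credible interval.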